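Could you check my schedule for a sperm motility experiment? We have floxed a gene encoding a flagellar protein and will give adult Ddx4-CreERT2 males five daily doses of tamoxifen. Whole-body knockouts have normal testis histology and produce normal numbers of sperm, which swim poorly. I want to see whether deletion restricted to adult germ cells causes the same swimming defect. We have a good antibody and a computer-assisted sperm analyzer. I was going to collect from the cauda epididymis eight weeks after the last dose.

Eight weeks is a sensible choice. Long intervals cause trouble when deletion kills spermatocytes and stops their precursors from replacing them. Unrecombined cells then make up more and more of the sample, and the useful collection period may end within days of dosing. Your whole-body knockouts have normal histology and sperm numbers, which shows that cells lacking this protein complete development. You can therefore set the date by how long it takes to make new sperm.

1. Assign floxed males carrying Cre and floxed littermates without it to the same tamoxifen course. Tamoxifen can itself affect the testis, so both groups need it.

2. Wait the planned eight weeks. Development from differentiating spermatogonia takes about five weeks, and epididymal passage adds one to two. The remaining time helps clear older sperm. Collecting in the first week would give you sperm whose tails were built before deletion.

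3. Release cauda sperm into warm medium, keeping temperature, dilution and time before recording the same for all animals.

4. Measure sperm concentration, total and progressive motility, and swimming velocity. Use fixed analyzer settings and have the operator work blind to genotype.

5. Stain part of each sample and record the fraction of sperm lacking the protein. Cre efficiency differs among males, and a mixed population will have a milder average defect than a complete null.

6. Fix one testis per male for routine histology, to confirm that the induced mutants retain their germ cells as the whole-body mutants do.

7. Compare the groups with the mouse as the unit of replication, and report depletion beside motility.

If well-depleted males produce normal numbers of poorly swimming sperm, you can conclude that the gene is needed in the adult germline for normal motility. There is no need to add early collection groups.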